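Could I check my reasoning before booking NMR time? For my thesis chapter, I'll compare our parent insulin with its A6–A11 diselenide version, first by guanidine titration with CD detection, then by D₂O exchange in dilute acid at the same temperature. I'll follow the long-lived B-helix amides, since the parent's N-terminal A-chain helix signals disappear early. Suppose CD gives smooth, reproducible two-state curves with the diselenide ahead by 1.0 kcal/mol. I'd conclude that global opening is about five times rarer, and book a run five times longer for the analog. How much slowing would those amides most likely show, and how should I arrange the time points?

At room temperature, 1.0 kcal/mol corresponds to about fivefold, so the arithmetic holds. Transferring that factor to exchange requires the amides to exchange through the same unfolding event that CD measures. In dilute acid, intrinsic exchange is slow enough that refolding should easily outrun it, so I'm comfortable treating protection as an equilibrium quantity.

But which equilibrium? The A6–A11 bridge anchors the N-terminal A-chain helix, whose signals vanish early in the parent. That segment evidently opens while the B helix stays protected. CD sums the helices, and a smooth curve from such a small protein can conceal unequal stabilities. Better packing around the diselenide could shift that curve while barely affecting openings that expose the B helix. The full factor should appear only if those openings also sacrifice the improved packing.

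The molecules also encounter one another far more often in an NMR tube. Insulin dimerizes in dilute acid at typical NMR concentrations, using the B helix and the B-chain C-terminal strand, whereas dilute protein in guanidine is largely monomeric. Some of those long lifetimes could therefore come from a partner molecule. Identical association would roughly cancel in the comparison, but unequal concentrations or affinities would not. Fibrillation worries me less in a cool, unstirred sample.

My expectation is less than fivefold slowing, plausibly only one to twofold. I'm moderately confident of the shortfall and much less sure of the number, and little slowing wouldn't invalidate the CD result.

I wouldn't book the fivefold longer run. I would give both proteins the same roughly logarithmic schedule at matched concentration and pD, starting within minutes and doubling the delays through hours and days, with short return visits if peaks persist. Before interpreting the ratio as monomer opening, I would repeat a few points on both at severalfold lower concentration.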